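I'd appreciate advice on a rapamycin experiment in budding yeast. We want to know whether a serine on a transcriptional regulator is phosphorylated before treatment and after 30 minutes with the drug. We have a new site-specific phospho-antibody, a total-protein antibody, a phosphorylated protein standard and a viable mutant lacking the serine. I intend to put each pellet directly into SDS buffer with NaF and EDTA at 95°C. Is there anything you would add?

First split a treated and an untreated culture, and extract each by both hot SDS and unheated glass-bead lysis. Your inhibitors do not make a blank trustworthy: Cdc34 phosphoserine 97 is undetectable in hot SDS extracts containing both, although bead lysates show it.

For the bead samples, harvest at 4°C, snap-freeze, and wash in water. Add 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors. Beat with 0.5 mm acid-washed beads, typically three times for one minute, to about 5 µg/µl. Load about 50 µg unheated in Laemmli buffer beside equal hot SDS loads. Use both antibodies, with the mutant as your specificity control.

If neither preparation shows a specific band, test the antibody on your standard, then spike the standard in before lysis to check survival. If hot SDS matches or beats the beads, keep it for its rapid inactivation of phosphatases. If the band is stronger or present only with beads, run the rapamycin experiment on bead lysates.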